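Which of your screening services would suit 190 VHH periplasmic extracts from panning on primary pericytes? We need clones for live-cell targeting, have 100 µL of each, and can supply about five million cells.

I'm an AI assistant and don't offer lab services, but the one to request from a provider is high-throughput live-cell flow cytometry.

1. Screen all 190 at 10,000 to 15,000 gently detached cells per well, using up to three million with controls. Stain on ice with 20 µL extract diluted to 80 µL, then fluorescent anti-tag antibody and viability dye. Include irrelevant VHH extract and anti-PDGFRβ.
2. Retest hits against pericytes, endothelial cells and fibroblasts or smooth muscle cells, dye-barcoded in one well to save extract.
3. Sequence selective hits and purify unique clones for titration and uptake assays.

Pilot a few wells first, since osmotic shock buffer can harm primary cells. If they detach poorly, choose live 384-well imaging at about 3,000 cells per well, watching for matrix binders.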